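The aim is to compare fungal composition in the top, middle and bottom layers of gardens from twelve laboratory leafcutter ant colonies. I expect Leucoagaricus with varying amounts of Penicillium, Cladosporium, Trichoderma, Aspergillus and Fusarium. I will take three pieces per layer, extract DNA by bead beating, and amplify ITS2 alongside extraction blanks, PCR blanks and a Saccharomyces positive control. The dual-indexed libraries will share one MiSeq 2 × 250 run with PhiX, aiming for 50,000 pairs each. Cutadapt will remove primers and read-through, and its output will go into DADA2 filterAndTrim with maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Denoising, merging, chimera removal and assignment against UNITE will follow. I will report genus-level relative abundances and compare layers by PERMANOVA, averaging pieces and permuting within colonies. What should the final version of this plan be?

Every fungus in a piece draws on the same 50,000 read pairs, and a healthy garden is close to a Leucoagaricus monoculture. If the cultivar takes 99 percent, about 500 pairs remain for everything else before filtering, and at 99.9 percent only 50 remain. Three pieces per layer help, but the moulds may still be thinly counted, and their share could rise in the old bottom layer simply because the cultivar declines. That is still a compositional difference, which is what I am asking about, though it would not demonstrate mould growth. My blanks cover the risk that trace Penicillium or Cladosporium comes from handling.

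The same dominance could damage the run itself. With 108 libraries made mostly of one sequence, nearly every cluster will show the same base at each cycle, leaving PhiX to supply the diversity needed for base calling. A token spike could give poor reads, especially in the reverse direction.

Poor quality need not hit all genera equally. Two expected errors is a fixed allowance, and a long or homopolymer-rich ITS2 uses it up sooner than a short one trimmed of read-through. Truncation at one bad base can also remove the overlap needed for merging. Selective loss of Leucoagaricus would inflate every mould while my Saccharomyces control looked fine. I cannot tell beforehand whether this will happen, but checking is cheap. Pseudoreplication is already handled by averaging pieces and permuting within colonies.

The final plan keeps the sampling and statistics, with PhiX set at about 20 percent. Before accepting the abundance table, I will classify a subsample of unfiltered Cutadapt forward reads from each library and compare genus proportions with the merged output. If a genus is consistently depleted, I will analyse all samples using forward reads alone, truncated before quality falls.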